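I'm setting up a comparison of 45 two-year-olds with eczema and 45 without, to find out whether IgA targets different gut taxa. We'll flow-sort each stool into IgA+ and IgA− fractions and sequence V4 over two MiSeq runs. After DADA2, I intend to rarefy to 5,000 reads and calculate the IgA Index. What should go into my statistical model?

Include each child's raw read imbalance, because overall index profiles remain associated with it after rarefying, whether or not depth is the cause. Calculate rel_depth = log2(IgA+ reads / IgA− reads) beforehand, and check that the groups overlap on it, since otherwise they're confounded. Test it with run by PERMANOVA, then fit index ~ eczema + rel_depth + run + age + sex per taxon, controlling false discoveries. This adjustment is practical, but a gain in accuracy is unproven and it could hide real coating differences. Report the eczema effects with and without rel_depth.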